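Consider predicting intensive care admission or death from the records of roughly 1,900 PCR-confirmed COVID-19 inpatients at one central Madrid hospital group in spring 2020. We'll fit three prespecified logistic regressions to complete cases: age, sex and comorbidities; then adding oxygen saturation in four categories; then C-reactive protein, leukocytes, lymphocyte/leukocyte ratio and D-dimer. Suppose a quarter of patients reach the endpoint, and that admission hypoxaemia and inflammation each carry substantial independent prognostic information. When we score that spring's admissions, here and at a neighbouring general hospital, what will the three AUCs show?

A quarter of 1,900 patients gives about 475 events for perhaps 20 coefficients. The models could fit quirks of these patients, and adding variables nearly always improves apparent fit. However, with prespecified terms and several hundred events even after incomplete records are dropped, optimism should be roughly 0.01–0.02 in AUC. That is too small to account for the gain from substantial independent predictors.

The measurements also carry traces of their handling. Oxygen given before oximetry makes a sick patient look better, and D-dimer reagents and reporting units differ between laboratories. Requiring a complete blood panel may select sicker patients. To erase the gains elsewhere, these effects would have to reorder patients extensively, since AUC depends only on ranking. With admission values and matched units, they should merely blur the large differences between mild and severe disease.

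The endpoint itself partly reflects local procedure, because intensive care beds were scarce in Madrid that spring and admission thresholds could differ. Including death absorbs much of this variation, as a critically ill patient refused a bed would often still reach the endpoint. A neighbouring hospital in the same wave also shares broadly the same population and treatments. A different baseline risk could shift calibration while leaving discrimination largely intact.

The three AUCs should therefore rise in order at both hospitals. Rough expectations are 0.70–0.77 for age, sex and comorbidities, 0.78–0.83 with oxygen saturation, and 0.82–0.87 with the laboratory markers. The neighbouring hospital's values should be similar or a few hundredths lower, with the stepwise improvement preserved and reflecting real prognostic information.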